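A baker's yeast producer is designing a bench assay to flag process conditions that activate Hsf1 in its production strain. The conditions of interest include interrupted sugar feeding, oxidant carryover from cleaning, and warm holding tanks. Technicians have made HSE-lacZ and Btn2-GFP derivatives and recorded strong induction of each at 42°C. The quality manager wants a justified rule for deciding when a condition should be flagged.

Most people would screen with the cheap enzyme assay and flag whatever the GFP blot confirms. Consider what that rule can detect.

Each signal requires transcription, translation and protein accumulation, all under the stress being tested. Let p and q be the chances that lacZ and Btn2-GFP, respectively, reveal real activation. Then:

P(both respond) ≤ min(p, q)

P(at least one responds) ≥ max(p, q)

With heat, both chances are high, so either rule looks sound. With peroxide, q can be small, and with glucose starvation, p can be small. Required agreement is limited by the poorer reporter each time, and could miss both the cleaning problem and the feeding problem.

It follows that each derivative needs qualifying under each condition. Run dose and time series in exponential cultures, dividing normalized signal by that of an identically handled mock. Retain the reproducible pairings, and provisionally flag a condition when either reporter rises. Because this rule also admits unrelated induction, test whether mutating the responding promoter's heat shock elements abolishes the rise.

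These sensitivities have not held in every laboratory, so establish them in the production strain.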